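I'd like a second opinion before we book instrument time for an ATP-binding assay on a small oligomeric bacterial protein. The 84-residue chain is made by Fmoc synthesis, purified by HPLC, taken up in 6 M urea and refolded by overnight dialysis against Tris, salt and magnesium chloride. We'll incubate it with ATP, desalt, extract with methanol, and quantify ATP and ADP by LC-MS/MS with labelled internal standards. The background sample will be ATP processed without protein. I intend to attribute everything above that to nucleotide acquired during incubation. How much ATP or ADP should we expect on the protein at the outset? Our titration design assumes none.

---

The usual reason to doubt an empty starting protein is that nucleotide binders purified from cells can carry ATP or ADP through the whole preparation, particularly when the sites lie between subunits. A blank without protein would miss that cargo. But this requires the protein to have met nucleotide, and a chain made by Fmoc synthesis has never been inside a cell.

I can't find a later source either. HPLC solvents, urea, Tris, salt and magnesium chloride supply no adenine nucleotides, and the refolding involves no ATP, lysate or chaperone preparation. Residual synthesis reagents are very unlikely to mimic both the retention time and the fragmentation of ATP or ADP, while the labelled standards should correct for ion suppression.

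During the assay, some free ATP could pass through the desalting step, and the stock may contain a little ADP. The sample processed without protein accounts for that ordinary carryover. Any extra ADP recovered with the protein could reflect hydrolysis or preferential binding of ADP from the stock, but either way it would have been acquired during incubation. Incomplete refolding could lower the binding capacity, though it could not preload the sites.

With high confidence, I expect no ATP or ADP on the protein at the outset. The titration assumption is sound, and I would book the instrument time.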